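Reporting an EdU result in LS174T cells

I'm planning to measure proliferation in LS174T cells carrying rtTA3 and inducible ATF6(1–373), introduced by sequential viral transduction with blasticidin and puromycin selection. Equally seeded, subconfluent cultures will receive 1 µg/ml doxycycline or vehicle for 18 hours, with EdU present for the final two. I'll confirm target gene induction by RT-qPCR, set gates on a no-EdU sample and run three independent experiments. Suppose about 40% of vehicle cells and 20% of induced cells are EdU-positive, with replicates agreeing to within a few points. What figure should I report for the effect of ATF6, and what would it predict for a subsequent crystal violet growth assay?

The comparison changes both doxycycline exposure and ATF6 expression, so the drug could contribute. Doxycycline can slow growth by inhibiting mitochondrial translation, but substantial effects generally require higher doses or several days. Halving the S-phase fraction in 18 hours at 1 µg/ml is unlikely, as treating the rtTA3-only parent should confirm.

Protein overproduction might also cause nonspecific endoplasmic reticulum stress. However, ATF6(1–373) lacks the transmembrane and luminal domains, is made in the cytosol and enters the nucleus, so it adds no direct folding load to that compartment. Its transcriptional activity is the much likelier cause.

The figure to report is a fall from about 40% to 20% EdU-positive cells on induction of active ATF6, which is a 50% relative reduction, or 20 percentage points, with the spread across the three experiments. This measures the fraction in S phase during the pulse. Crystal violet should show clearly less staining after several days of continued induction, though not necessarily half, because it measures accumulated adherent biomass. As a rough illustration, if the growth rate stayed halved while controls doubled four times, induced wells would give about a quarter of the control signal. Recovery or control confluence would narrow that gap, while deeper arrest or cell death would widen it.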